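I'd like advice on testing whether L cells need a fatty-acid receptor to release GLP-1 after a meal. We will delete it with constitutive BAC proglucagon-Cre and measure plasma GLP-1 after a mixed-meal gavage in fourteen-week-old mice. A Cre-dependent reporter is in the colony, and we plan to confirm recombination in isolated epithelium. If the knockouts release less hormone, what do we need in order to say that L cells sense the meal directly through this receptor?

Your check uses isolated epithelium, which discards a compartment that this driver also targets. In mouse small intestine, it labels GLP-1-negative mesenchymal cells in villus cores, so the receptor gene is at risk there too.

Add intact duodenal sections at fourteen weeks, since newborn tissue misses these cells. Compare Cre-positive and Cre-negative reporter littermates, scoring the lamina propria apart from the epithelium. A workable panel pairs the reporter separately with GLP-1, vimentin and α-smooth muscle actin. Use location, shape and absence of hormone together to recognise Cre-dependent stromal label. Then find out whether the stroma expresses your receptor. If it is labelled and does, repeating the meal test with an epithelium-restricted driver is a sensible control.

Is that guaranteed to resolve things? The sections can firmly demonstrate stromal labelling, but they cannot tell you whether losing this receptor there alters secretion. The second driver is a test that could go either way, and a reproduced defect would support an epithelial site of action. Run the meal experiment, and reserve the direct-sensing claim until you have independent support.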